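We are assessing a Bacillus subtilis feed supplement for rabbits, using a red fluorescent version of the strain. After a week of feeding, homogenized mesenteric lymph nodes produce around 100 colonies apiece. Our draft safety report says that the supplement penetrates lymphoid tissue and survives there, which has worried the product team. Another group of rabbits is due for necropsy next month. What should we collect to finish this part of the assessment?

Collect nodes for both microscopy and culture. So far, you know that viable Bacillus reached the node or something attached to it. Organisms on the capsule or inside neighboring lymphatic vessels could supply all 100 colonies, even after careful cleaning. Plating suffices if the safety question is simply whether they travel that far, but a statement about penetration requires the following work.

First, pair comparable nodes from each rabbit. Plate one, and preserve the other with its capsule and adjoining tissue.

Second, immerse the preserved node in 4% paraformaldehyde followed by 30% sucrose, allowing 24 hours at 4°C for each. Check that this adequately preserves your larger nodes. Freeze in embedding medium and prepare 10 µm longitudinal sections from several depths.

Third, budget enough imaging. If a node holds N randomly scattered bacteria and you examine a fraction f, the probability of missing them all is exp(−N × f). For 100 bacteria and 1% of the tissue, that is about 37%. Clumping makes it worse, so you may need to section the entire node.

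Fourth, stain nuclei with DAPI and outline the B-cell and T-cell zones with antibodies validated in rabbits, keeping the red channel free. Compare with rabbits fed the unlabeled strain, and check reporter retention on nonselective plates.

Fifth, and most importantly, stitch together each full section at about 40×, including all attached tissue. Classify every intact bacterium as belonging to surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. Give all four totals per rabbit and the proportion within the two zones.

With positive cultures, bacteria in those zones support live penetration on that day, though fluorescence cannot certify any one cell as living. If you see only peripheral bacteria, write that drainage occurred without demonstrated entry. Evidence for this discrepancy is limited and comes from mice, so your counts must establish its size in rabbits.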